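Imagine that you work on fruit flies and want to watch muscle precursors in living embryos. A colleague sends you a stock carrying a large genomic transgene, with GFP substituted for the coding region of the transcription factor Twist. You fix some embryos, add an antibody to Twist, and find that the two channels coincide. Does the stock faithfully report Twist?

You cannot tell until you know what the antibody is seeing. If the cloning left even a couple of dozen Twist residues attached to GFP, both channels might show one molecule, and they would agree in the wrong cells too.

So look at where the stain sits. Is it nuclear in ordinary embryos but cytoplasmic in these? Then sequence the junction and compare its translation with the immunogen. If you find a fusion, make it in Twist-negative cells and stain them. Should the antibody bind, get independent evidence, such as an antibody against a region the fusion lacks.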